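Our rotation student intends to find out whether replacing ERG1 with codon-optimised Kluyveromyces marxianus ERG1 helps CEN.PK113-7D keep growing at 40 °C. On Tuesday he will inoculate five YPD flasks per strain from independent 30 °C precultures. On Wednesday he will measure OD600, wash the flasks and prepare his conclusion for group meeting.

Wednesday is too soon to wash up. In this system, expect the engineered yeast to tie with its parent in 24-hour density for two daily passages and move ahead in the third. His schedule would turn a real benefit into a negative result.

Have him start all ten flasks at OD600 0.1, then measure and subculture each to 0.1 in fresh YPD every 24 hours, always at 40 °C. The seventh passage ends the following Tuesday. He should present then, basing his conclusion on the stabilised densities.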